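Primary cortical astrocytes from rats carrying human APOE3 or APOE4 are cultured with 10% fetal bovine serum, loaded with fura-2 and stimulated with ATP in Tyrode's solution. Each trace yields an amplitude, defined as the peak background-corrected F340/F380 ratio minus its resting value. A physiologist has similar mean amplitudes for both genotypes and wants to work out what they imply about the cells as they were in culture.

Let D be the APOE4-minus-APOE3 amplitude difference in serum. If serum removal adds w3 and w4 to the respective genotypes, saline recordings measure D + w4 − w3.

In immortalized astrocytes, w4 is near zero, while w3 approaches D within 2-5 minutes. The measured difference therefore vanishes even when D is large.

To obtain D, eliminate both additions by keeping 10% serum in the bath and ATP solution. Estimate each w separately as amplitude after five minutes of withdrawal minus amplitude in serum. This behavior is unconfirmed in rat cultures, so run both conditions using sex-matched animals.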